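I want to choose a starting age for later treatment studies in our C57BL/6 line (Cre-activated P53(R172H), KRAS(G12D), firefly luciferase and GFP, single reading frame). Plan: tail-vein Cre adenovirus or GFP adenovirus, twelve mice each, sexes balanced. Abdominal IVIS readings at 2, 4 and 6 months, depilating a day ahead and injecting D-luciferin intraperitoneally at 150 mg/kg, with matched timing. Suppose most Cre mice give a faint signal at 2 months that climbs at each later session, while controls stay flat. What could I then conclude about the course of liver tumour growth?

The camera counts photons from living cells that express luciferase and have luciferin, oxygen and ATP. Here those should be recombined cells and their descendants, which also make both oncoproteins. Tail-vein adenovirus goes mainly to the liver, so I would expect an upper abdominal signal to originate there.

What would I see if nothing were growing? Recombination happens soon after injection, so a fixed population would give a steady signal, or a falling one if immunity removed it. Continued recombination is a poor explanation for a rise between months 4 and 6, and the flat controls argue against leaky expression or instrument drift.

Could the body wall mislead me? Liver and pigmented skin absorb light strongly, so a deep nodule can be missed while a superficial one looks disproportionately bright. Those effects can reorder individual mice, but to create this pattern they would have to improve transmission progressively in most Cre animals. That seems unlikely with matched depilation and timing, and one day is too short for depilation to induce fresh pigmentation. Necrosis and ascites would generally dim the signal, making me underestimate late growth.

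I also wonder whether the light could come from diffuse expansion without discrete tumours. Imaging cannot distinguish hyperplasia from adenoma or carcinoma, which limits what I can say about stage, but a sustained rise still indicates outgrowth.

I would conclude that oncogene-expressing cells are present by 2 months and expand progressively through 6 months, most likely as growing liver tumours, without converting flux directly into volume. Around 4 months after induction is a reasonable provisional start for treating established, growing disease, with 2 months suiting early intervention. I would enrol mice on their own rising signal and confirm lesion stage histologically in a few at the chosen time.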